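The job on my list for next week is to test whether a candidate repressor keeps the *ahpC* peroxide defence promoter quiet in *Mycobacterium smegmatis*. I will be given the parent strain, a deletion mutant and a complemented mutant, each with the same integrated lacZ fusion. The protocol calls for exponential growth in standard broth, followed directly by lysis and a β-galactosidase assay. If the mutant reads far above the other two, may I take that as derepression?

I remember a warning about derepressed *ahpC* reporters, so I should work out whether it applies. When *M. smegmatis* is given cumene hydroperoxide, the reporter's enzyme activity undersells the transcript response. An already highly active version shows a small decline in activity even though lacZ mRNA inches up. That is why sizing an oxidant response takes mRNA, unless the enzyme has proved both stable to the agent in extract and faithful to the message in living cells.

The warning concerns what happens after oxidant treatment, and my protocol has no such step. I am comparing three genotypes in plain broth. High expression alone does not create that situation, and neither does the gene's role in peroxide defence. Under any explanation of the low readings, I am not applying the exposure that leads to them.

So I can do this the ordinary way.

1. I'll start at least three independent cultures per strain and include a promoterless fusion for background.
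2. I'll harvest them at the same optical density and prepare all the extracts alike.
3. I'll measure protein and follow hydrolysis of the substrate ONPG at 420 nm. Any very active extract gets diluted until its rate is linear.
4. I'll correct for dilution, calculate activity per milligram of protein and subtract background.
5. I'll divide the mutant and complemented values by the parent value, keeping the individual cultures visible on the plot.

High activity in the deletion strain that returns towards the parent level on complementation would show that the gene holds this promoter down, directly or indirectly. If all three are alike, I will report no detectable effect in standard broth. Either result answers the question, so I will book the spectrophotometer and use the enzyme numbers without adding transcript measurements.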